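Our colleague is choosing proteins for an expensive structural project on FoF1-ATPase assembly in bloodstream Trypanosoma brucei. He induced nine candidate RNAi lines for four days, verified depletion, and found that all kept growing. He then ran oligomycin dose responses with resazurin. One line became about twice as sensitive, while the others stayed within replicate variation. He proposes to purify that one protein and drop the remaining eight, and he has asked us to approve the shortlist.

These curves arise from survival, which depends on only a small part of the cell's ATPase capacity. Even a severe subunit knockdown may shift oligomycin EC50 only about twofold. Moderate defects could therefore sit among the eight negatives, and the shortlist should wait.

He should retest with carboxyatractyloside, which inhibits the ADP/ATP carrier upstream of the enzyme. Strongly depleted cells can become at least ten times as sensitive, plausibly because their few complexes cannot cope with less ATP. The mechanism is unproven and assembly factors may behave differently, so he should begin by comparing both drugs on a viable OSCP knockdown and parental cells.

For each candidate, he should run induced and uninduced cells on one plate over four orders of magnitude, probably reaching millimolar doses. He should divide uninduced EC50 by induced EC50 and judge the log ratio against parental variation.

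Candidates should advance if blue native immunoblots show lost monomers and dimers and safranin O shows weaker ATP-driven polarization. A carrier blot will help identify supply defects. Shift size alone should not determine their ranking.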